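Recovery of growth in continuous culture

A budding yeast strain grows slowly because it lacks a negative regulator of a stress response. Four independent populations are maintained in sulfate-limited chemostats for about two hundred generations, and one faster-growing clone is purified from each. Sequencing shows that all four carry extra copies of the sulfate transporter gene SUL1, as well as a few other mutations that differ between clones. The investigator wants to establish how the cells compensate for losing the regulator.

The usual approach credits the gene altered most often, but recurrence cannot reveal why a gene was selected. A sulfate-limited chemostat rewards better uptake in healthy cells too. That adaptation may repeatedly involve one gene, while suppressors in the same clones scatter across a pathway. The following steps separate the two.

1. Evolve independent wild-type populations with the same medium, temperature, dilution rate and duration, and purify clones identically. This step matters most, because wild type taken straight from the freezer cannot show what the chemostat selects.

2. Sequence both unselected parents and the evolved clones. Two parents, four mutant clones and two wild-type clones make a reasonable start.

3. Subtract each parent's variants from its descendants, examining amplifications and large deletions as well as small changes. Compare the backgrounds by gene. If SUL1 is amplified in both, treat it as a probable adaptation to the vessel, even if the boundaries differ.

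4. Group the mutant-specific changes by pathway before discarding any as passengers. Here the stress response is presumably overactive, so damage to a different activator in each clone would be a strong lead.

5. Add controls if a recurrent gene remains ambiguous. If it changes in a fraction f of wild-type lineages, n controls miss it with probability (1 − f)^n. At f = 0.5, two miss it a quarter of the time. Assaying that locus alone saves sequencing whole genomes.

6. Check whether the stress response has returned toward normal. Rebuild the candidate and the shared change separately and together in the unselected mutant, and put the shared change into wild type. Measure growth promptly, before new suppressors appear.

Until reconstruction, report candidates only. A change found in both backgrounds may still contribute to rescue, and sequence comparisons alone cannot exclude that.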